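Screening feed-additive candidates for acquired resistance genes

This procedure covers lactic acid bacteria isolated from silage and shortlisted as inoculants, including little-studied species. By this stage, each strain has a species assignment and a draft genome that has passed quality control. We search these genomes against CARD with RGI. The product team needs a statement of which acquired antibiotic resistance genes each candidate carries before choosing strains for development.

1. Run `rgi main --include_loose`, because tight bitscore cutoffs can exclude complete, nearly identical genes from default output.
2. Filter all protein homolog hits to at least 80% identity and 80–120% of reference length, with most of the reference aligned, because most Loose hits are distant matches.
3. Sort by identity and inspect borderline hits, because these thresholds are unvalidated.
4. Cross-check with ResFinder, keeping imperfect matches, because it does not use CARD's cutoffs. Align disputed genes directly.
5. Report "not detected" with versions and thresholds, because calls depend on both.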